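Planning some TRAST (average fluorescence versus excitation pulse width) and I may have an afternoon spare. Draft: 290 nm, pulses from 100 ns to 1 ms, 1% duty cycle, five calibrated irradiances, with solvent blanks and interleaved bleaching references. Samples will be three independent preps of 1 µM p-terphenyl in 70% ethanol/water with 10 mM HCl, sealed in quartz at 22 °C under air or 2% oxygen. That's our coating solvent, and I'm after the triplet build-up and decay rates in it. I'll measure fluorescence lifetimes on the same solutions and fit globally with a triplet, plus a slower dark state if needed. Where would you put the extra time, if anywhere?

At 1 µM, p-terphenyl should be optically thin and stay dissolved in 70% ethanol, so inner filtering and aggregation are unlikely to distort the curves. The HCl makes me pause, since acid or chloride might alter the excited-state kinetics. But this is the coating solvent, so any such effect belongs in the answer, and lifetimes measured on the same solutions will capture singlet quenching. An acid-free series would answer a different question.

If the blanks and bleaching references were clean and the rates still came out wrong, I would suspect a reversible dark state being mistaken for the triplet. Ultraviolet excitation could produce radical cations, for example. Yet five irradiances and a roughly tenfold change in oxygen give good leverage on that assignment, because triplet decay should track oxygen while a radical would generally differ in timescale and power dependence. The optional slower state already accommodates it. Oxygen depletion in the sealed cells also seems unlikely to dominate, since even at 2% oxygen should greatly outnumber the dye, and progressive drift should appear in the interleaved references.

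Then there is recovery between pulses. At 1% duty, a 100 ns pulse is followed by about 10 µs of darkness. With oxygen quenching approaching the diffusion limit, I estimate a triplet lifetime of around a microsecond in air and perhaps ten at 2%. Some triplet could thus survive between the shortest pulses at low oxygen. Those pulses create little triplet unless excitation is very strong, however, and by a pulse width of 1 µs the gap is already about 100 µs. The risk is a modest bias in the points used for normalization, and it can be calculated from the rates already being fitted, with no additional parameters or data.

The pulse range should cover the relevant relaxation, the calibrated irradiances constrain the build-up rate, and three preparations will show the scatter. I see nothing that earns another afternoon at the instrument. I would run the draft as written and have the global fit use the actual repeating pulse train.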